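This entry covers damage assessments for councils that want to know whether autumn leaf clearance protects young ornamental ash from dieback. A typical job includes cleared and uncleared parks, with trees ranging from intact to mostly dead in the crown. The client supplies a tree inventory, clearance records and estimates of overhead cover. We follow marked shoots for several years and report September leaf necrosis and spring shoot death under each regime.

Keep very vigorous shoots out of the main comparison. Badly damaged ash often produce strong collar sprouts, which can stay greener and survive better than branch shoots. Marking whatever is alive could therefore make the worst park look best.

1. Mark the terminal shoots of two reachable branches per tree, noting shoot origin and crown dieback. This keeps the material comparable between parks.
2. Count all leaves, necrotic leaves and leaf scars in September. Scars reveal leaves already shed.
3. Check survival in spring. Enter shoots killed by girdling below the annual growth as missing, because that infection may have entered elsewhere.
4. Replace dead shoots with ordinary branch shoots, and dead trees with symptomatic ones. Otherwise the sample drifts toward sprouts and tolerant trees, mimicking improvement.
5. Graph necrosis and death against leaf count and origin within each park and year. Treat shoots with over 20 leaves as a separate class, or exclude and report them if they are few. Check that threshold on the graphs, since the supporting evidence is sparse and may not cover ornamental varieties or weak sprouts.
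6. Fit linked binomial models with logit links, using tree and park-by-year random effects because neighbouring shoots share conditions. Predict necrosis from clearance, crown status and cover. Predict death from those terms plus necrosis probability and defoliation, which connects leaf damage to shoot loss.
7. Rerun with vigorous shoots included to show their influence. If they make up a third of a park's sample and all survive, its apparent mortality falls by a third. Zero deaths among n sprouts still allows mortality up to about 3/n at 95% confidence, and more if they share trees.

Do not present these damage scores as evidence of reduced transmission. Assessing inoculum requires overwintering fallen rachises, incubating them moist and scoring apothecia.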